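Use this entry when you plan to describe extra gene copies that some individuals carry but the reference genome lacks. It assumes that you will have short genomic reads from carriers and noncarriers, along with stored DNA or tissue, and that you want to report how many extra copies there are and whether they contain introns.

1. **Find the amplification.** Divide depth by each sample's genome-wide mean to remove differences in sequencing effort. Calculate R, the carrier-to-noncarrier ratio.
2. **Count copies.** Estimate 2R − 2 extra copies at a single-copy diploid locus. When noncarrier scaled coverage is below 1, double the carrier's scaled coverage instead.
3. **Get long reads before assigning structure.** This step matters most, because a complete duplicate can show short-read excess in its exons alone, just as a retrocopy would.
4. **Use the same carriers and noncarriers.** Copy mixtures might vary between individuals, and noncarriers reveal background duplicates.
5. **Align twice.** Use NGM-LR or BLASR for coverage, then splice-aware GMAP for retrocopies that those aligners can miss at standard settings. Retain both results, since GMAP leaves most ordinary genomic reads unmapped.
6. **Classify from the long reads.** Carrier excess throughout the gene indicates intron-containing copies. Excess restricted to directly joined exons indicates retrocopies. Intron excess with direct joins indicates a mixture.
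7. **Match the report to the evidence.** Without a clear long-read result, record exon amplification and leave the structure unnamed.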